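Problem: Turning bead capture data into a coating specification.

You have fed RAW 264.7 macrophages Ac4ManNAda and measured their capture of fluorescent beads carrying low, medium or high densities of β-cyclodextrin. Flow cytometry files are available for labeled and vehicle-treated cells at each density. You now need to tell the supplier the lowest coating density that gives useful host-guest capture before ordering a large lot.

Hold the order until you have tested uncoated beads. Adamantane activates these macrophages without any cyclodextrin. At 400 µM for 48 hours, Ac4ManNAda raises CD11b and brings CD86 and F-actin to roughly the levels induced by lipopolysaccharide (LPS). Subtracting vehicle-treated cells credits that activation to the coating, so an inadequate density could pass.

1. Check labeling and growth together. Labeling may take 48 hours to appear. If the MTT signal drops by about a third, repeat with equal cell numbers and a death stain, since slower division can explain it.

2. Without cyclodextrin, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (both up to 800 µM), dose-matched Ac4ManNAc, and ManNAc at five times the labeling dose to offset poor uptake. Include 100 ng/mL LPS for 24 hours. Divide CD11b, CD80, CD86 and CD206 fluorescence by the vehicle values. Expect the soluble tags to reproduce part of the response and ManNAc to stay near baseline, which implicates adamantane.

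3. Measure phalloidin by flow cytometry and run a Griess assay. F-actin should rise without nitric oxide, so avoid simply calling the cells M1.

4. Offer one labeled batch uncoated beads, coated beads, and coated beads preblocked with amantadine. At each density, calculate recognition as coated-bead capture minus uncoated-bead capture. Blocking should remove much of this difference, though reversible binding can leave some.

5. Calculate activation as labeled minus unlabeled cell capture of uncoated beads. Check whether pretreating cells with amantadine also raises capture with dose.

Base the order on step 4, choosing the lowest density whose recognition meets your target and falls with blocking.

These expectations rest on limited work in one cell line, and the mechanism is unknown. Acetylation and endotoxin have not been excluded, so keep the Ac4ManNAc arm and test your stock. Surface staining may also give different effect sizes from staining after permeabilization.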